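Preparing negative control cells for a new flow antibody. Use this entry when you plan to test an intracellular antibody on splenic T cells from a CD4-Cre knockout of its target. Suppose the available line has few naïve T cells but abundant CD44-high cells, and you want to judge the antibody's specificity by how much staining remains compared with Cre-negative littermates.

1. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages at your donors' age. Cells that escaped deletion can dominate the CD44-high gates even in young mice, making real staining look nonspecific.
2. Run genomic PCR for floxed and deleted alleles on every fraction, since deletion in one does not establish it in another.
3. Record any takeover by undeleted cells as a failure of mutants to persist or compete, so nobody mistakes them for mutant memory cells.
4. Use only fully deleted fractions as the antibody's negative control.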